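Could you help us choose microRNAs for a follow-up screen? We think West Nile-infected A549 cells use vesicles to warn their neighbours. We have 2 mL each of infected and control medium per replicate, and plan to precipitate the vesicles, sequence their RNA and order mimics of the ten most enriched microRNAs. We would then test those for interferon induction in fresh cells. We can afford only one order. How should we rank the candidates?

Only your infected medium contains virions, which will precipitate too and could contribute host RNAs that no ranking can distinguish from cargo. Remove them first, using their greater sensitivity to heat.

Put RNase A (1 U/mL) into both groups' clarified media, then give them 60 minutes at 56°C. Heating without RNase stops infection yet spares some viral RNA. Centrifuge for 15 minutes (3,000 × g, 4°C) and precipitate the liquid. This is lightly validated, so confirm inactivation, undetectable viral RNA and retained vesicle cargo. Then sequence, and rank by consistent enrichment.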